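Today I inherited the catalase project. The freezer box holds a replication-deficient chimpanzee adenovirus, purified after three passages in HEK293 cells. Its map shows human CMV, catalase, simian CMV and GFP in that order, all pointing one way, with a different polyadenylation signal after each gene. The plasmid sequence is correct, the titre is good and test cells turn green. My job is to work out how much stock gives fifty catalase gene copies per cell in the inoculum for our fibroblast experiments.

Most people would multiply the cell count by fifty and divide by the genome titre. That works only if each genome still contains catalase, and this map gives me reason to doubt it.

Whoever chose simian CMV may have thought that about 61% identity to human CMV was too little for recombination. But this pair can recombine readily, probably through short conserved stretches, and three passages can be enough to remove nearly all of the gene between them. What remains would grow and glow green. The plasmid could be perfectly stable in bacteria, so none of my records answers the question. For now I will assume that intact virus may be a small minority.

First, I will sketch the shortened genome, with a single hybrid promoter ahead of GFP, and find enzymes that tell it from the original. I want one digest that puts catalase on a fragment of its own.

Next, I will extract DNA from this very stock and cut it alongside the plasmid. I am looking for unexpected bands and for catalase fading relative to the backbone.

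Then I will run digital PCR for catalase and backbone on both DNAs. The viral catalase/backbone ratio divided by the plasmid ratio gives the retained fraction, and the intact fraction can be no higher. If retention is near one and the digests agree, my volume is (50 × cell count) / (backbone copies per microlitre × retained fraction), in microlitres.

If much is missing, I will rebuild with EF1α in place of simian CMV, even if GFP gets weaker. Mixing separate catalase and GFP viruses would not suit us, because green must identify cells that received catalase.

The evidence behind this concern is slim and cannot predict my particular loss. I will trust the measurements, and repeat them on any rebuilt vector.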